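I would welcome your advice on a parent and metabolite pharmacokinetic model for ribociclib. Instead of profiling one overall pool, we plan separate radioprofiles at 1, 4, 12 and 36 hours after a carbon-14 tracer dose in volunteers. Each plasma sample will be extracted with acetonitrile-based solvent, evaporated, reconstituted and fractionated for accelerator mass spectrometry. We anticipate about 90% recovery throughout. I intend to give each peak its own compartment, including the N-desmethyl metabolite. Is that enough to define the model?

Your model could lack a real metabolite. One unstable hydroxylated metabolite of ribociclib can be missing after this preparation although LC-MS detects it in fresh plasma. Separate time points all undergo the same processing, and 90% label recovery leaves room for an entire missing species.

Of the two explanations, I favor loss somewhere in the workup over survival at a level your fraction selection misses. If lost, it might feed the N-desmethyl peak and distort that compartment, or merely remain unrecovered.

First, keep an untouched frozen aliquot from every time point. Next, divide plasma containing the metabolite between your full protocol and one cold precipitation with no evaporation. Inject replicates on the same LC-MS and express both metabolites relative to parent. If the full protocol leaves less hydroxylated metabolite, you have shown loss, and a parallel N-desmethyl increase points to conversion. Then try LC-MS on the reserves straight after thawing, using the brief preparation provided it spares the metabolite.

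If it turns up only there, describe it as circulating but unquantified. Fit no concentrations for it without a calibrated, stability-controlled assay, and alter no N-desmethyl values on suspicion.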